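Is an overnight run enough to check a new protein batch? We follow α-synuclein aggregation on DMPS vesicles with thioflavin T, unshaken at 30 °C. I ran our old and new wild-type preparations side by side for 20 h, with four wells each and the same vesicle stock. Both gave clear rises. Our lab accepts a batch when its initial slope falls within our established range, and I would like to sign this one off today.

Yes, that is enough. Runs of 400–600 h matter when you compare how variants eventually behave on DMPS, because slow ones can look inactive or finished for 200–300 h and then far outshine wild type. You have wild type in both sets of wells, and your criterion is the initial slope, which you have already captured. Subtract the blank, fit the same early linear window in every well, and average the slopes for each batch. If the old batch behaves normally and the new one falls within your range, sign it off.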